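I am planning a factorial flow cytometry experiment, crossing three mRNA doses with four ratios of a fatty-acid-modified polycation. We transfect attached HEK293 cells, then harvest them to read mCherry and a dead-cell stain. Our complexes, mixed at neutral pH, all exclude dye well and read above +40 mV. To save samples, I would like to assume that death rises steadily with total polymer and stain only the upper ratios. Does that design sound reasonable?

Keep the stain at the bottom ratios, because they could show the most death and the most mCherry. Binding and charge do not guarantee dispersion, and aggregates probably deliver extra material by settling before you harvest. Start by measuring each formulation's diameter at the time you would dose it. Wherever you find micron-scale particles, add mixing pH as a factor, comparing 7.4 with 5.4 at matched polymer and RNA, with buffer controls. If acid mixing reduces both size and death, aggregation is implicated, and total polymer alone cannot predict survival.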